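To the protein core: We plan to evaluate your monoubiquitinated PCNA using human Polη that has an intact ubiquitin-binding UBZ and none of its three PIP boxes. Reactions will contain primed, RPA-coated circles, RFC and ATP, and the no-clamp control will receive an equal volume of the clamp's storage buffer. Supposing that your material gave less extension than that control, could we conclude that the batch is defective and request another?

Salt or glycerol carried over with the clamp would be the usual suspect, but your matched buffer takes care of that.

Our concern is that your reporter has lost its means of using a component that will still be assembled on its substrate. Such a component can become an obstacle, so a fall in output may be just what working material produces. In your reactions, RFC will put the clamp on the DNA, and this probably makes the primer end less accessible. You might expect the attached ubiquitin to compensate, but it is a particular property of Polη that the UBZ stimulates extension only if a PIP box is also present. You could therefore discard a sound batch and see the same result with its replacement.

So no, that conclusion would not follow. The triple mutant is inhibited by good monoubiquitinated PCNA, just as it is by unmodified PCNA.

Please evaluate the batch with wild-type Polη, comparing no clamp, PCNA and monoubiquitinated PCNA. Begin with 1 nM polymerase, 10 nM RFC and 20 nM clamp trimer for ten minutes at 30°C, keeping the signal below saturation. Good material should give more extension than unmodified PCNA does. A UBZ mutant with its PIP boxes intact should lose that extra gain. If you keep the triple mutant on the gel, record a decrease with both clamps as its expected result.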